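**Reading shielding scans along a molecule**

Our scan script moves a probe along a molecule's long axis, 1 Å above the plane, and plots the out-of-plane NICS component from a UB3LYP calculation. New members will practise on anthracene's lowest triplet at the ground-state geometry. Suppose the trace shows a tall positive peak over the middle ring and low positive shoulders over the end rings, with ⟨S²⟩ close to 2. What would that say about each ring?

Every point on a scan inherits the electronic structure method that produced it. Above a ring centre, the trace is simply NICS(1)zz, and for vertical triplet anthracene and naphthalene, UB3LYP puts that quantity roughly 10–30 ppm higher than full π-space CASSCF does. Neither a smooth curve nor a clean ⟨S²⟩ removes this difference.

The tall peak therefore indicates an antiaromatic middle ring, but the shoulders do not settle the end rings. These are weakly antiaromatic by UB3LYP, nonaromatic by CASSCF and weakly aromatic by UHF.

1. **Read off the values at the ring centres.** The middle ring should be about +45 ppm or more. All three methods find it antiaromatic and rank it above the ends.
2. **Repeat the scan with UHF-GIAO.** This is the essential step, because extra UB3LYP points cannot expose a dependence on method. Keep the geometry, basis and probe positions unchanged so that only the method differs.
3. **Compare the signs at each centre, and record both values.** Clear agreement supports the label, although the magnitude may vary. Opposite signs, or either value near zero, make it method-dependent.
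4. **Inspect isotropic NICS(1) at borderline rings.** With UB3LYP it reads nonaromatic for these end rings. It shows sensitivity to the index, but cannot vouch for the calculation it came from.
5. **Add CASSCF-GIAO for disputed rings when resources allow.** State-optimized CASSCF(14,14)/6-311G(d) is feasible in Dalton. Use only the orbital shielding contribution, and match geometry and basis across methods so that the numbers are comparable. It counts as a third opinion, since the gap alone does not show which method is nearer the truth.
6. **Leave the traces unshifted.** The gap differs between rings, so a constant correction would mislead. CASSCF also need not fall between the other two values.

Archive the overlaid scans, and enter the middle ring as antiaromatic and the end rings as method-dependent.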